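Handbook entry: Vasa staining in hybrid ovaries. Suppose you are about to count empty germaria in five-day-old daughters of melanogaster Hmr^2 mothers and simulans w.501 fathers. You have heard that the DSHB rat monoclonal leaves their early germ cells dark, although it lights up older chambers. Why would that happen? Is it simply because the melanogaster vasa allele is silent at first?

1. Expect missing signal from the germarium through stage 3. The monoclonal recognizes only melanogaster Vasa. Late activation of that allele is the likely reason, though the protein could instead be present below the detection limit.

2. Switch to an antibody that recognizes both species' Vasa, because it reveals the early cells under either explanation.

3. Confirm that it stains germaria of each parent, and set imaging on hybrid germaria, since bright older chambers give false reassurance.

4. Record a germarium as empty only when this validated stain shows no germ cells.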